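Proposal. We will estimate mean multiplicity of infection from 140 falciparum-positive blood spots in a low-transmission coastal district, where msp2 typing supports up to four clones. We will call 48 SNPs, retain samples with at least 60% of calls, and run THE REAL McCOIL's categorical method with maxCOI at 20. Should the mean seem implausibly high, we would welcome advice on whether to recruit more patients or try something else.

Review. Many reviewers would question the sample size, but these 140 are all infected, and should comfortably supply the default 20 per locus.

I am more concerned that the analysis permits five times the highest credible value. Such slack looks free, because the data are expected to reject absurd answers, yet weakly informed estimates sometimes settle in it. Here the vulnerable samples are those with many missing calls or mostly minor alleles. Simulations indicate that they can be assigned well over ten clones while having one clone and no heterozygous calls. Joint fitting of allele frequencies may contribute, though poor convergence is also possible. A handful could lift your mean and make transmission look more intense than it is.

Before recruiting anyone, tabulate each sample's fractions of missing, heterozygous and homozygous minor-allele calls, and distrust high estimates with little heterozygosity. Refit with maxCOI at 4 and M0 within that, then repeat with other caps and starting values. Artifacts should show as jumps in homozygous samples. Make 4 the primary setting, raising it if samples at that limit are heterozygous enough to support more clones.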